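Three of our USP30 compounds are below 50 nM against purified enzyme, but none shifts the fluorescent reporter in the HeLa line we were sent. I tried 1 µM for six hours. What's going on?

My best bet is that the reporter isn't set up to show USP30 inhibition. Assuming it's a mitophagy reporter such as mt-Keima or mito-QC, HeLa cells have essentially no Parkin, and basal effects of USP30 inhibition are small and slow. Ask the sender what the construct is and whether Parkin was added or needs inducing.

Try 0.1 to 10 µM for 24 and 48 hours, with and without a submaximal trigger for the last several hours. Titrate antimycin and oligomycin down from 1 µM each, because full depolarization can mask the effect. Include 1 mM deferiprone for 24 hours as a Parkin-independent reporter control, plus USP30 siRNA for 72 hours. If confirmed knockdown does nothing, the assay can't judge your compounds, so add Parkin or move to SH-SY5Y cells.

If knockdown works, suspect exposure. Poor permeability, efflux or serum binding can easily turn 50 nM into several micromolar. Treat intact cells for two hours in normal and low serum, wash, lyse, label briefly with ubiquitin propargylamide and blot for USP30. Engagement reduces the band shifted by about 10 kDa, although reversible inhibitors can dissociate during processing.

Spike compound into lysate alongside. Competition only there points to cell access or washout, while none in either means rechecking the stocks and enzyme result. TOM20 ubiquitination after depolarization in Parkin-expressing cells is a good fallback readout.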